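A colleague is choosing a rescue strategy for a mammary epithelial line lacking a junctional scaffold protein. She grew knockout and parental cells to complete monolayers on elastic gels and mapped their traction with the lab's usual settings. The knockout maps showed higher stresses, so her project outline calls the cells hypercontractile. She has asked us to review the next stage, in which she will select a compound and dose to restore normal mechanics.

Most people would start by titrating a myosin inhibitor until knockout traction matches the parental value. That assumes the knockout pulls too hard in general. Yet normal epithelia can lose nearly two thirds of their traction as they close. A knockout that stays constant could be weaker than the parent before closure, and the inhibitor would widen that gap.

Before choosing a compound, she should measure both lines at about 80% coverage and at full closure, varying seeding to keep culture time equal. Two or three gels per condition in at least three independent runs is a reasonable start. After averaging cell-covered root mean square traction by gel and run, she should calculate ln(knockout/parental) for each state and put a confidence interval on the difference.

Above all, she should plot absolute traction against coverage and see which line moves. If only the parent falls, a rescue must restore that fall. If the knockout is higher throughout, her titration is better justified. Reversal has little direct support in mutants, so it needs testing here.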